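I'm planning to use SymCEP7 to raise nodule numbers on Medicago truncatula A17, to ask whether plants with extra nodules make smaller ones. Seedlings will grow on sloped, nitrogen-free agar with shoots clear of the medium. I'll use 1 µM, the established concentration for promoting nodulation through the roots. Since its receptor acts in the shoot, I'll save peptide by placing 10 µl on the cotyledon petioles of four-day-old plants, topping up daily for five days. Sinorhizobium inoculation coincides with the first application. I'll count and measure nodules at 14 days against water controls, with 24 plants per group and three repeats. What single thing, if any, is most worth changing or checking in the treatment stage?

The experiment can address nodule size only if the treatment first raises nodule number. The application site is sensible, since CEP peptides act through CRA2 in the shoot vasculature. Uptake across the cuticle may be incomplete, but repeated droplets on young tissue in humid plates favour entry. Keeping shoots clear of the agar limits transfer to the roots, and dosing from inoculation covers the period when the first nodules are initiated.

The weaker assumption is that a concentration established for roots suits the shoot. Peptide supplied to roots must survive degradation, enter the xylem and travel upward, so the receptor probably sees a small fraction of the nominal 1 µM. Each petiole droplet places 10 pmol close to the responsive tissue. In a shoot of roughly 10 to 20 mg, even 1% uptake would give an average of 5 to 10 nM, with more locally and a fresh dose each day. That is ample for many peptide receptors.

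An excess would be harmless if the response simply reached a plateau, but signalling peptides can lose their effect above an optimum through desensitization or feedback. Shoot-applied SymCEP7 is recalled to work at picomolar to nanomolar concentrations, possibly with weaker promotion at higher doses. That recollection is unverified, particularly the decline, but nothing in the plan establishes that 1 µM works by this route. If it overshoots, all three well-replicated repeats could yield no extra nodules, leaving the size question untested.

The risk of an ineffective, excessive dose is sufficient to make concentration the thing to check. Before the main experiment, run one petiole dose series, such as water, 10 pM, 1 nM, 100 nM and 1 µM on the planned schedule, and adopt the lowest concentration that clearly increases nodule number.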